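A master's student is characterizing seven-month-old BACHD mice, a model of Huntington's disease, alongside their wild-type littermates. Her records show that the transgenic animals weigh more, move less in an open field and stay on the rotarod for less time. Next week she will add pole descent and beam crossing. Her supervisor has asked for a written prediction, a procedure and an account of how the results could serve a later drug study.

**Question 1. What should she predict?**

She should predict shorter times with more errors. Extrapolating from the rotarod suggests slowness, yet BACHD mice can outpace wild-types on the pole and beam between 2 and 12 months. Completion time may reflect sliding, weak braking or eagerness to get down, though none is an established cause.

The prediction belongs to this model, age and task. N171-82Q mice, also poor on the rotarod, tend to descend quickly at 6 to 10 weeks, but males become slow by 14 weeks. These directions rest on one laboratory's work, and others report mixed results, so she should try a small group on her own equipment and keep her tests two-sided.

**Question 2. How should she collect and analyze the data?**

Above all, she should pair every time with a count of slides, falls or beam slips. Each mouse starts head-up on a rough pole measuring 15 mm by 80 cm. Testing comes the day after training and uses five filmed trials, separated by at least 30 minutes. She scores the delay before starting, the turn and the total time individually.

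Averaging the four shortest trials can select slides, so she also compares controlled descents alone and states how many trials each genotype lost. To check the role of obesity, she reruns the comparison with only those mutants whose weight lies within two standard deviations of the wild-type mean.

**Question 3. What would count as impairment, and what as rescue?**

Quick runs with extra errors point to impairment, especially if rotarod performance, climbing frequency and grip strength per gram are also low. Those three measures and beam slips make better primary endpoints than time. Rescue means approaching wild-type values, so a useful drug might lengthen descent.

For 80% power at a two-sided alpha of 0.05, she needs about n = 16σ²/(fΔ)² mice per group. Here σ is the pilot standard deviation, Δ is the genotype gap and f is the fraction rescued, estimated for each sex.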